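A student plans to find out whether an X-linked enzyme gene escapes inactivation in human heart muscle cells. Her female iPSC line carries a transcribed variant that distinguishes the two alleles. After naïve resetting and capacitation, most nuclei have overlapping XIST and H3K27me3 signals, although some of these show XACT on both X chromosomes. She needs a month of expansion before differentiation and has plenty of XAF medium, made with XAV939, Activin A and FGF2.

**1. Which expansion medium should she use, and why does her answer depend on it?**

She should use E8. XAF maintains Wnt inhibition, but the inactive X tends to erode faster in it, eventually losing XIST altogether. A gene reactivated by erosion could then be mistaken for one that naturally escapes.

**2. Are the nuclei with two XACT signals already unusable?**

No, a recently inactivated chromosome may still transcribe XACT. She should score erosion when biallelic XACT comes with loss of both the XIST cloud and the H3K27me3 domain. She should count such nuclei now, around week three and before differentiation, thawing an early stock if their share keeps growing.

**3. What must she show before claiming escape?**

She needs both alleles expressed within individual cells in which normally silenced X-linked genes remain monoallelic. Nascent RNA-FISH or single-cell allelic expression can show this. The check matters because E8 gives only temporary protection, and its benefit has little evidence behind it across lines. She should not assume that inactivation was random.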